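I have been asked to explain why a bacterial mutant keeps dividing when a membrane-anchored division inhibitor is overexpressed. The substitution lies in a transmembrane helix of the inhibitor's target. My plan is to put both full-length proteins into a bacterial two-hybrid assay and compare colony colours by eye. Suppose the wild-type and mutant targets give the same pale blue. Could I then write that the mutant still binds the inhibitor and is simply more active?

I could not. I have an anchored inhibitor, a change in a transmembrane helix and a faint colour, and that combination should make me wary. In *Bacillus subtilis*, FtsW V204F and P206L weaken association with the transmembrane segment of YneA, and overexpressed YneA no longer visibly gathers at the septum. The full-length two-hybrid colour nevertheless looks the same, perhaps because it is too faint to show a drop. My pair need not behave that way, but matching plates would not tell me.

First, I need to see where the inhibitor goes. I will put the substitution at the native locus and image fluorescently tagged inhibitor with an independent division marker, inducing wild-type and resistant cells identically. I will blot to check that the fusion is intact and similarly abundant. With that established, diffuse inhibitor beside intact rings means failed recruitment, whatever the plates show.

Second, I need a better probe for binding. I will use truncations or domain swaps to find the part of the inhibitor that is sufficient for localization. I must not select it by toxicity. YneA's segment localizes faintly and does not block division, yet it exposes the defect.

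Third, if I get a stable segment that localizes alone, I will repeat the two-hybrid assay with it against both targets. The full-length inhibitor and negative controls will go alongside under the same conditions. I can confirm a difference by co-immunoprecipitation in the native organism or by split GFP.

All of this concerns overexpression, so any claim about natural induction will need its own resistance test.

If recruitment is lost and segment binding falls, I will report impaired recruitment. If the inhibitor still arrives, I will investigate activation or tolerance. The imaging strains are what I will build first.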